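Does purifying something leave it in single pieces? Ask the people who size gene delivery particles by light scattering. Their purified particles can read several times too large, because they cluster, probably through surface sugars, and the instrument sees each cluster as one object. A measurement describes whatever holds together, however many individuals that includes. Now try a scheduling problem.

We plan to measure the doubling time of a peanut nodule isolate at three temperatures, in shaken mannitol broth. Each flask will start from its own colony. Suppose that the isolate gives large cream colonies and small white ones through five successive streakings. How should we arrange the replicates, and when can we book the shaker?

Our colony corresponds to that oversized particle: we are crediting one individual with what may belong to a group. In soybean isolates, different bacteria can survive streaking together, probably by clumping. If that happens in peanut too, the faster partner will dominate our flasks and we will overlook the slower one. Extra replicates would only repeat the error.

Five streakings, then, don't show that this is one strain with two forms. Put separation first on the calendar. Vortex single colonies for five minutes at top speed in buffered sodium deoxycholate, trying several low concentrations and a control without detergent, so that you can choose one that spares both types. Allow at least a week for dilution plates, and another to see whether picked colonies breed true. Fingerprint three cultures per line. Then book the shaker, with separate replicates for every distinct strain.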